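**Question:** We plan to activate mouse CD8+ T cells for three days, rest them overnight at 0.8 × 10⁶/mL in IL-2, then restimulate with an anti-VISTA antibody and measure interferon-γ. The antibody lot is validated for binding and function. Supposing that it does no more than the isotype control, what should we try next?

**Best answer:** Most people would blame the antibody, but your lot is validated. I'd look at the rest, which puts the cells in new conditions just before you test them. Cells keep responding to their surroundings during a holding step, so they may come out healthy yet lacking the property you meant to study.

Here the condition is density, and the property is the antibody's target. If that goes overnight, treated and control wells will match, and you could abandon a working reagent.

For unknown reasons, activated mouse CD8+ cells reseeded below about 3 × 10⁶/mL lose surface VISTA within 24 hours, while dense cultures keep it for at least 72. That threshold is one laboratory's, so treat it as a starting point. Repeat with both rest and assay at 3 × 10⁶ live cells/mL or more, say 6 × 10⁵ in 200 µL per well of a 96-well plate. Confirm VISTA at the start and end by staining untreated wells, since your test antibody may mask it.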